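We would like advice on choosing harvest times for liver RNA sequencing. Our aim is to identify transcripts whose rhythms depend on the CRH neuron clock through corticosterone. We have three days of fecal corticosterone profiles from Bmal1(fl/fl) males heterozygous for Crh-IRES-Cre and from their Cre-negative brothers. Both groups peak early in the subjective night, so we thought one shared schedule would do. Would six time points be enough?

Hold the sequencing until you know that the experimental mice have lost BMAL1. A single Crh-IRES-Cre allele can leave the protein in paraventricular CRH neurons and preserve the hormone rhythm. Your matching profiles fit that explanation, and you could end up sequencing two control groups.

1. Intercross Crh(Cre/+); Bmal1(fl/fl) mice. Assay both Crh alleles and take the Crh(Cre/Cre) quarter as knockouts, keeping their littermates as controls.
2. Add Crh(Cre/Cre); Bmal1(+/+) mice to the hormone and sequencing work. They test for knock-in side effects, which is preferable to avoiding those effects at the cost of deletion. Proceed only if they are normal.
3. Co-stain CRH and BMAL1 in floxed animals of each Cre dosage. This requirement rests on little evidence and has not held uniformly across labs, so confirm it in your colony.
4. Repeat the fecal profiles in constant darkness, and assess clustering of peak times with a Rayleigh test.

Only then choose harvest times. True knockouts may peak many hours apart, so measure corticosterone in each liver donor. Otherwise, scattered rhythms could look like lost ones.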